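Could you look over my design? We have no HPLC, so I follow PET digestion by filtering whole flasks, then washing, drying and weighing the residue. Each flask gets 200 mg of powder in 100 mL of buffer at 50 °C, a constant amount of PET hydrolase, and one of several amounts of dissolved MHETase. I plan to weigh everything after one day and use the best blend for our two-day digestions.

Your screen ends a day before your real digestions do. Free MHETase can slow PET breakdown even at small doses, and its relief of product inhibition arrives late, so day one may favor none while day two favors a middling amount.

Prepare replicate flasks at MHETase-to-hydrolase molar ratios of 0, 1:6, 1:3, 1:2 and 1:1, sacrificing sets at 12, 24, 36 and 48 hours. Divide each mass loss by the matching MHETase-free loss, and choose the highest value at 48 hours. Not every lab sees this reversal, so verify it with a second series.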